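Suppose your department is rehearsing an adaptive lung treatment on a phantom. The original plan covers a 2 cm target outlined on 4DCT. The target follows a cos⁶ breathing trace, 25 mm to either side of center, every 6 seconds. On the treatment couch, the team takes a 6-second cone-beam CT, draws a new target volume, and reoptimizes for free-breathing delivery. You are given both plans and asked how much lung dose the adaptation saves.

Before you compare doses, establish that both plans cover the same motion. Calculate the static volume, V = πd³/6, and the swept volume, V + πd²A/2. A diameter of 2 cm and an amplitude of 2.5 cm give about 4.2 and 20 cc.

Now, what will the fast scan offer? Probably about 5 cc. The target spends so little time near inhale that few projections record it there, leaving mainly its exhale image. For this size, the envelope holds through 10 mm amplitude, then falls sharply, staying near 1.2V from 15 mm upward. You could be missing roughly three quarters of it. The optimizer will then appear to spare lung by leaving much of the target's path undertreated.

So overlay the new contour on the 4DCT maximum intensity projection, using the phantom body for alignment. If it occupies only the exhale end, restore the full envelope and replan. Only then calculate the lung dose difference, which may largely disappear. These thresholds come from regular phantom motion and have not been established in patients.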